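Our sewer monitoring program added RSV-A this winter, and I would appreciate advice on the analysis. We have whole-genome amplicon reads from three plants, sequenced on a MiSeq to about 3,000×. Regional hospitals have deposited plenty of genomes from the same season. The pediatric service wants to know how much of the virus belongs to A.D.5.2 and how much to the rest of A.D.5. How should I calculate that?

Those hospital genomes are valuable, because this split calls for fitting individual haplotypes. A single barcode describes a lineage's root, whereas this winter's viruses have mutated further and may share changes with their neighbors. Barcode fitting can then swap abundance between parent and child, however deep the run or narrow the bootstrap interval.

First, obtain a complete, lineage-labeled RSV-A mutation-annotated tree containing the hospital genomes and inferred ancestors. Pass it to WEPP with your reads, primer coordinates and matching reference. The program uses read placements to shortlist haplotypes, fits their proportions, merges those under 0.5% into nearby candidates and refines the fit. Afterward, add up A.D.5.2 with its descendants, and separately the remainder of A.D.5. Give a combined figure wherever coverage gaps leave haplotypes from both groups indistinguishable.

Aim for more than 25× per haplotype, which at your depth means treating components below about 1% cautiously. The supporting evidence is still slim, so before briefing the pediatricians, simulate reads from known blends of hospital genomes and confirm that you recover the split.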